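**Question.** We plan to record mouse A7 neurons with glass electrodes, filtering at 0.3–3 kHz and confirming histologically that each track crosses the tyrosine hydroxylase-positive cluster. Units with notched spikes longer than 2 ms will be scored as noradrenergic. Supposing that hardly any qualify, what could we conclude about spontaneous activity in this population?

**Model answer.** Misplaced electrodes are the obvious worry, but the histology covers that. The weakness is that cells count only if they resemble a textbook specimen, and such definitions silently omit genuine exceptions. Fisheries analysts who recognise a port call only by a position transmitted from harbour miss calls made with the transmitter silent.

In rat A7, putative noradrenergic spikes often lack a notch and overlap others in duration. If mice are similar, active cells would go uncounted, so we could not conclude that the population is quiet.

The better indicator in rats is a trough that is late relative to the first phase. For every unit, divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Ratios above about 1.7 mark candidates in rats. For mice, set the cutoff at a gap in the ratio histogram, if there is one, and test unnotched candidates by juxtacellular labelling.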